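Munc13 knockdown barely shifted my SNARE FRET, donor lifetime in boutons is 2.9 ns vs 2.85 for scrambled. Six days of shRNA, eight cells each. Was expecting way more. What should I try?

My best bet is that too much Munc13 is left. The protein turns over slowly, a modest remainder supports a lot of priming, and Munc13-2 can cover if your hairpin only targets Munc13-1. Your 50 ps shift is in the right direction, but eight cells probably can't distinguish it from zero.

I'd first stain sister coverslips for Munc13-1, measuring in transfected boutons, and image two controls: donor only, and the sensor with a non-assembling SNARE partner. Together, these separate the main possibilities:

- If plenty of protein remains, extend the knockdown to 10 to 14 days, ideally using lentivirus from around DIV3 to 5. Aim for about 90% loss, and confirm with a second hairpin.
- If Munc13-1 is gone, check release with a pHluorin reporter or hypertonic sucrose. Surviving release suggests you need to target Munc13-2 too, especially in inhibitory neurons.
- If release is gone but FRET stays well above the non-assembling control, you may be seeing assembly of overexpressed probes that bypasses Munc13, or SNARE pairs that give FRET without being able to drive fusion. Post-fusion cis complexes should clear after a day or two without exocytosis, so check that the shaft signal has fallen. Lower expression and analyse pixels at an active zone marker, since whole boutons dilute the primed pool.
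- If the non-assembling control also reads near 2.85 ns, you have little specific signal to lose. If donor only matches it, increase the acceptor to donor ratio or move the tags. If donor only is much longer, suspect crowding and express less.

Meanwhile, refit your existing data with two components, fixing the long lifetime to donor only and sharing the short one across cells. Pool pixels to about 10,000 photons per fit, then plot bound fraction against acceptor brightness, because expression differences can hide a small effect.

For the repeat, aim for 20 to 25 cells per group across three cultures, with matched ages. If knockdown stays partial, Cre in floxed Munc13-1 neurons lacking Munc13-2 is the cleaner fallback.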